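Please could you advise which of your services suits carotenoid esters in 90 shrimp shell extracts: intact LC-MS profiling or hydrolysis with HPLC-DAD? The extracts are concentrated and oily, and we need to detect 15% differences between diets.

Hydrolysis with HPLC-DAD is the better fit if you're comparing total astaxanthin between diets. It collapses many esters into a few readily calibrated peaks, making 15% differences easier to measure.

- Request enzymatic hydrolysis with cholesterol esterase, because alkaline saponification readily oxidises astaxanthin.
- Pilot a few of the oiliest extracts to check complete hydrolysis and spike recovery, aiming for a CV of 5% or less.
- Randomise diets across batches and include a pooled QC. Your statistical power will also depend on the number of independent tanks.

Choose intact LC-MS if you need to know which fatty acid esters change, though oil suppresses ionisation and standards are scarce. Concentrated diesters may also precipitate in a chilled autosampler, so request repeat injections of your strongest extract over the batch duration, and a 20 °C tray if they decline. Keeping an aliquot of each extract dark at −80 °C lets you profile a subset later.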